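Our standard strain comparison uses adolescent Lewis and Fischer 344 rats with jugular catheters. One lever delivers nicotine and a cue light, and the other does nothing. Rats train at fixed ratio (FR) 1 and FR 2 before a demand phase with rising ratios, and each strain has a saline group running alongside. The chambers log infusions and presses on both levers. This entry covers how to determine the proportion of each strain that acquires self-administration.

When infusions cost one or two presses, a rat can earn plenty of nicotine by working both levers. Its preference may appear only as the price rises.

1. From session three, average over rolling three-session windows to smooth daily variation.
2. Require infusions above that strain's concurrent saline limit, mean + t × SD/√n (n controls, 95% confidence, n − 1 degrees of freedom). Fixed cutoffs ignore how much rats press without drug.
3. Require at least 2:1 active to inactive presses, to distinguish preference from activity.
4. After FR 2, exclude failed catheters, since dosing is uncertain. Advance every rat passing on intake, **even without lever preference**. Dropping these rats penalizes the strain that discriminates later.
5. Count those reaching 2:1 over a prespecified escalation window as late acquirers, and keep their demand data. Do not retest intake, because price lowers it. Low-intake rats and those never discriminating are non-acquirers.
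6. Report acquisition after FR 1, after FR 2, and with late acquirers, so delays are visible.
7. Compare demand with and without late acquirers, because evidence for this procedure is limited.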